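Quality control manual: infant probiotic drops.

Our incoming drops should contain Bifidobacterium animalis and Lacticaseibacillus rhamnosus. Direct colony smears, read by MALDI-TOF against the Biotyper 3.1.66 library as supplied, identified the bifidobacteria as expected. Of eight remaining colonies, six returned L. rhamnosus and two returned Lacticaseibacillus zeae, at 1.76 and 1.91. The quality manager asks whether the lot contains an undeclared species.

1. Hold off on reporting an extra species, because both colonies are probably L. rhamnosus too. With this preparation and library, that species can return L. zeae at 1.7–2.0. Neither its thirteen reference spectra nor its correct matches elsewhere on the target rule this out.

2. Review the rankings and respot with 70% formic acid, which may give cleaner spectra. A near tie between L. casei and L. zeae well above 2.0 would point tentatively to L. casei.

3. Make L. rhamnosus the first PCR target, since it is the leading candidate. The primers must exclude L. zeae and L. casei. Demonstrate specificity with those two and L. paracasei as negative controls, alongside an L. rhamnosus positive.

4. Follow a negative from amplifiable DNA with L. casei and L. paracasei assays, then housekeeping gene or genome sequencing, because an undeclared relative is now more plausible.

5. Verify a positive with a second, independent assay before amending the record. The label supports L. rhamnosus, but this pattern is known from only one laboratory and cannot establish identity.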